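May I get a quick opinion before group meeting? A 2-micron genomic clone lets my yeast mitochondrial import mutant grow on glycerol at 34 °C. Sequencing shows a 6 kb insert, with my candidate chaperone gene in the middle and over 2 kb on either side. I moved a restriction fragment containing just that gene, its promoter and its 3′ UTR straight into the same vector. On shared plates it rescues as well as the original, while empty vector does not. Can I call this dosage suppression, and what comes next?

Ordinarily, a rescuing subclone is taken as evidence of dosage suppression, which can mislead when the library insert ends within the gene and the subclone carries a tag. Both then alter the protein's end. Your gene, however, sits well inside the insert, and you moved it unchanged with its own stop codon. Both plasmids encode the normal chaperone, so the usual reading holds.

Go ahead and present it as a dosage suppressor. Repeat the spots with independent transformants for the final figure, then test whether extra chaperone improves mitochondrial import itself.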